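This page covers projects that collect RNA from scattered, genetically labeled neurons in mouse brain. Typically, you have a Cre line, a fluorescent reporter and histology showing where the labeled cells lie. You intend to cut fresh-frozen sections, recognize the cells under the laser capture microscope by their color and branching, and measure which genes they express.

1. **Decide whether you need dendrites.** Soluble reporters disappear during air-drying, apparently leaking through freeze-damaged membranes, and nuclear reporters show no processes.
2. **For somata alone, try your current tdTomato or EGFP first.** Embed fresh, barely warm sections onto precooled slides, and hold them frozen until a quick series of 70%, 95% and 100% ethanol and xylene. Look for distinct cell bodies, because retention varies between labs.
3. **For shape, use eNpHR3.0-YFP or ChR2-YFP.** Direct fusion to a multipass transmembrane protein preserves the outline through drying and solvents. An intervening 2A or IRES would leave the fluorophore soluble.
4. **Label around 10% of cells.** Crowded dendrites merge.
5. **Dry 10–12 µm sections of fusion-labeled tissue for five minutes.** Follow with 75%, 95% and 100% ethanol, 30 seconds apiece, and a minute of xylene. Capture promptly at 40×, because the signal bleaches.
6. **Rehearse on unfixed tissue.** Fixation makes unsuitable reporters look good, and the tissue evidence for fusions covers only mouse dentate gyrus.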